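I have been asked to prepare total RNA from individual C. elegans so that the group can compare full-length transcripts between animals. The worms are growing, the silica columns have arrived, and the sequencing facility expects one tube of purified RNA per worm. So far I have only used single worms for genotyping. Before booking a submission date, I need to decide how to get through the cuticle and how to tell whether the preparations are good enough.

A hasty preparation could give me a normal yield of broken RNA, and I might mistake uneven transcript coverage for differences between animals. My habit would be a warm incubation in detergent and proteinase K, but that can substantially degrade RNA, probably because nucleases stay active during slow lysis. Shearing and columns cannot undo the damage. Bead-milling intact worms recovers about as much RNA and leaves it essentially intact, so I will skip digestion entirely, even for softening.

These are my starting conditions.

1. I will give each mill-compatible tube a 5 mm RNase-free steel bead and 350 µL of RLT with 1% beta-mercaptoethanol, which quickly inactivates released nucleases.
2. I will add one washed worm in minimal liquid and confirm the transfer.
3. I will immediately run the TissueLyser at room temperature for 2 minutes at 20–30 Hz, reverse the rack, and repeat.
4. I will spin for 3 minutes at full speed and collect the supernatant.
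5. I will either freeze it at −80°C or add an equal volume of 70% ethanol and purify on an RNeasy column, eluting in the smallest permitted volume.

One worm gives too little RNA for dependable routine quality checks, and I must warn the facility. I will therefore settle the conditions on three pools of about 30 worms, measuring yield by fluorometry and integrity by capillary electrophoresis. I want sharp ribosomal peaks and an RNA Quality Number of at least 8. Carcasses or low yield would call for longer milling or smaller beads, while poor integrity would call for less delay and warming.

The integrity evidence is limited and comes from pools, so I cannot assume every individual will match. I will run a control pool alongside the real samples, then inspect each animal's data for short cDNA and coverage skewed toward 3′ ends.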